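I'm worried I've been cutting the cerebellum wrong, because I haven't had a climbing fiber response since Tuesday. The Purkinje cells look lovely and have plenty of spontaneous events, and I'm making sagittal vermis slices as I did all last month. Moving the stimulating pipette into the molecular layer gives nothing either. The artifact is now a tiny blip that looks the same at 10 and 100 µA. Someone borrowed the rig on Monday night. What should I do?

Your slicing sounds fine. A tiny artifact that doesn't grow with current means the stimulus probably isn't reaching the bath, most likely because something changed on Monday. Check in this order:

- Make sure both leads are connected, the return wire is in the bath, and the pipette wire touches solution without bubbles.
- Confirm the isolator's output is on, with the right mode, range and trigger, and a 100 to 200 µs pulse.
- Replace or recharge its battery, which may have been left on overnight.

Test in ACSF alone until the artifact scales again. If it won't, pass 100 µA through a 10 kΩ resistor and look for 1 V on an oscilloscope. If that's there, replace the holder and its wires. Otherwise, borrow an isolator and cables.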